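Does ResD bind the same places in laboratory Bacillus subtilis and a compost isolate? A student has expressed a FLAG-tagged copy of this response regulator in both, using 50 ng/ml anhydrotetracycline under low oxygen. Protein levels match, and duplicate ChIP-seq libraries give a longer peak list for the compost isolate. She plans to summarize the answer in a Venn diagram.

That diagram could label shared sites as unique to either strain. Binding reflects abundance A and phosphorylated fraction f: phosphorylated protein is Af, and the remainder is A(1 − f). Matching A fixes neither, since f can vary about fivefold. The forms may favor different sites, so peak counts cannot measure activity.

Hence vary A and measure f. Run both strains at 50 and 200 ng/ml, with Phos-tag gels. Compare each site's enrichment, separating promoter from non-promoter peaks. Sites passing in each strain at either dose are shared. Findings vary between laboratories, so test ResD's response with a kinase mutant.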